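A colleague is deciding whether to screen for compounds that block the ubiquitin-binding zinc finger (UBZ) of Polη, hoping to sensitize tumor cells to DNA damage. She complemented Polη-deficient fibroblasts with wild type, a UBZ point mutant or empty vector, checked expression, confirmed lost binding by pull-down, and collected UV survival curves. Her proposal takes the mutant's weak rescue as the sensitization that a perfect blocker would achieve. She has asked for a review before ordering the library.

Most people would start with those three lines, but they can oversell this target. A mutated UBZ can leave Polη scarce on chromatin, whereas nuclear Polη lacking the entire domain still loads and gives considerable protection. A compound that merely prevents ubiquitin binding might therefore achieve much less than her mutation does.

She should postpone the order and add residues 1–511 with a C-terminal nuclear localization signal. A full-length mutant in PIP2, the PCNA-binding box lost by truncation, serves as its control. Using doses that leave 37% survival, the better benchmark is (PIP2 mutant − truncation)/(wild type − vector).

She should also immunoblot nuclease-released chromatin from every line, with and without UV. If the point mutant is depleted and protects less than the truncation, its extra defect should be dropped from her forecast. Comparing a full-length triple PIP mutant with the truncation mutated in PIP1 and PIP3 will test whether PCNA binding masks a UBZ role.

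Even this benchmark is rough. The truncation could bypass normal regulation, and the evidence comes from ectopic expression in fibroblasts, so she should repeat the comparison in her tumor cells.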